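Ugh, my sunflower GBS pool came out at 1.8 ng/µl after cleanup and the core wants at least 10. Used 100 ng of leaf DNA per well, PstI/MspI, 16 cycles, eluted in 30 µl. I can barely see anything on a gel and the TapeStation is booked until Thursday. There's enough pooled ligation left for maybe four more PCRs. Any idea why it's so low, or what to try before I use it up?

My best bet is that too little DNA ended up with adapters on it. Sunflower leaves carry phenolics and polysaccharides that inhibit digestion and ligation, and if the 100 ng came from a NanoDrop, you may have had much less. Next likeliest are cleanup losses, then a weak PCR from carried-over ethanol or tired reagents.

First ask the core what they really need. You have about 54 ng, or roughly 8 nM at 350 bp, which is often enough to sequence if it's real library. Check that their 10 means ng/µl rather than nM.

Then spend just one PCR's worth of ligation on three small reactions with fresh reagents: your usual template concentration, a fivefold dilution, and the usual concentration with 18 cycles instead of 16. Include a previously successful ligation if you can borrow one, and run 5 µl of each on a gel before cleanup.

A good smear under the usual conditions points to the cleanup or old PCR reagents, so Qubit it before and after cleaning. Use well-mixed beads at about 1x and fresh 80% ethanol, and don't overdry them. If the dilution does as well or better, suspect inhibitors and bead-clean the ligation again. If all yours are weak while the control works, the trouble is upstream.

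Provided you see a smear around 200 to 500 bp, run the remaining three PCRs under the best conditions, combine them in one cleanup and elute in 15 µl. Even your current yield would give about 10 ng/µl that way. Stay at or below 18 cycles to limit bias, and check for adapter dimer on Thursday.

If there's no smear, save the ligation and test-digest a few DNAs beside uncut controls. Repurify those that resist cutting, or re-extract with CTAB plus PVP, then restart with 200 ng measured by Qubit. If they cut well, replace the ligase and its buffer, since the ATP deteriorates with repeated thawing.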